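A microscopist who sees no antibody staining naturally assumes that the protein is gone. Yet the copper pump ATP7A shows up in fibroblasts mainly when gathered in one compartment, the Golgi. A variant spread thinly through the cell can be invisible, although a blot of cell extract finds normal amounts.

Likewise, in mice whose usual route to the coenzyme NAD+ is blocked, labelled nicotinic acid can raise NAD+ without labelling it, probably because the labelled ring is swapped out along the way. Counting label alone misses the rise. Both signals demand something beyond the thing being studied.

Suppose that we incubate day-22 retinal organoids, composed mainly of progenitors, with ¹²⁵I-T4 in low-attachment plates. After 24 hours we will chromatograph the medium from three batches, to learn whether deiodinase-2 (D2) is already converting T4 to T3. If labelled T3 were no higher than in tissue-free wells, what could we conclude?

This signal also carries a second condition, and activity that fails it goes unrecorded. As the pump must gather and the label must stay attached, so T3 must survive and leave the tissue. We could conclude only that no release was detected. Calling D2 absent might date its onset too late.

Precursor-rich cerebral organoids around day 20 release no detectable T3 despite active D2, possibly because they retain it. Suspect the same of retinal ones, and test a sonicate. Breaking cells open may not suffice, as it does for the blot, because deiodinase-3 (D3) can destroy the product. Pilot these conditions:

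1. Sonicate washed organoids in ice-cold buffer, reserve a protein sample, and add dithiothreitol to 20 mM.
2. Combine 50–100 µg protein with tracer, 1–2 nM T4 and 10 nM unlabelled T3 to compete for D3.
3. Incubate for 1–3 hours at 37°C beside tissue-free blanks.
4. Extract everything with two volumes of cold methanol and chromatograph. Active D2 should yield about equal amounts of labelled T3 and iodide.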